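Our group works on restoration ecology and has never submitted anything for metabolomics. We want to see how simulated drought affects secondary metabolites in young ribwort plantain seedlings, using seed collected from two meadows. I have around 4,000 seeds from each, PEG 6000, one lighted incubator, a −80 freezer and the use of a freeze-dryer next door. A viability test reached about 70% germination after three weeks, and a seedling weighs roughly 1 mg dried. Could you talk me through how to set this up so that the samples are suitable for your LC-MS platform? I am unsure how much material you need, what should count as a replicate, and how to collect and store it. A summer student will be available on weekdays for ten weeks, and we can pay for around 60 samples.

Aim for 20 to 30 mg dry weight per sample, or about 30 seedlings, with one independently treated dish as the replicate. An extraction typically takes 10 mg, but confirm this when booking. I would germinate in water and then transfer, because sowing on PEG changes which seeds germinate.

1. Spend three weeks piloting with 400 seeds per meadow, checking germination timing and finding PEG levels that slow growth without killing.
2. Plan two meadows, three levels and eight dishes, giving 48 samples and leaving 12 for pilots, blanks and pooled QCs.
3. Sow the rest in two batches a week apart. Transfer 40 newly germinated seedlings per dish, spreading each germination cohort, including late ones, equally across treatments as a block. Early and late germinators may differ chemically at the same stage, though this is uncertain for plantain, so keep them in separate dishes and check whether they respond alike to drought.
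4. Once cotyledons open, apply 0, −0.3 or −0.6 MPa (roughly 0, 145 and 215 g PEG per kg water at 20 °C). Use 12 hours of light, seal and randomise the dishes, and renew solutions on Mondays, Wednesdays and Fridays.
5. Harvest after seven days of treatment, at the same hour. Rinse all seedlings well and identically, and keep only shoots, since PEG badly suppresses LC-MS signals. Check shoot yield and carryover in the pilot.
6. Blot, count and freeze immediately, ideally in liquid nitrogen. Store at −80 °C, freeze-dry without thawing and send sealed with desiccant.

If shoots weigh too little, use six larger dishes per group.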